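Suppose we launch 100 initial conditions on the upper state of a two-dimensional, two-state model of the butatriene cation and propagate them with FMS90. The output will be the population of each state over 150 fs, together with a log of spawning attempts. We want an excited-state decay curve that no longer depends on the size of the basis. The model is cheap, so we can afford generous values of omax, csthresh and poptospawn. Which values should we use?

A hasty calculation would set omax to 0.9 to admit more functions, obtain a longer lifetime, and call it better converged. That lifetime would be artificially long, as we can see by following how the curve is produced.

Population can move to the lower state only if there are basis functions there to receive it. These are children spawned by upper-state parents, and each must pass two overlap tests.

Let A be the magnitude of the child's overlap with its parent at the spawning point. The first test requires A > omax. The child is then propagated backward. Let B be its largest overlap with the existing functions at that stage. The second test, which excludes redundant functions, requires B < omax. Together they give

**B < omax < A.**

Each candidate is therefore accepted only within a window. One with A = 0.8 and B = 0.2 would pass at 0.6, fail the parent test at 0.9, and fail the redundancy test at 0.1. Losing useful children removes routes to the lower state, so both extremes slow transfer in this model. A value of 0.6 avoids that extra slowdown. About 0.4–0.6 is a reasonable range, though its edges are a matter of judgment.

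The other two thresholds each impose only a minimum, so lowering them does converge the basis. High csthresh sharply slows decay in this model, and a poor choice can matter more than omax. Values of poptospawn above 0.1 trap population.

The procedure follows from this:

1. Set omax to 0.6.
2. Set poptospawn to 0.01 or below.
3. Run the initial conditions and count accepted and rejected spawns, since norm and energy conservation will not reveal missing children.
4. Lower csthresh and repeat with the same initial conditions.
5. When further lowering no longer changes the populations, report that decay curve.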